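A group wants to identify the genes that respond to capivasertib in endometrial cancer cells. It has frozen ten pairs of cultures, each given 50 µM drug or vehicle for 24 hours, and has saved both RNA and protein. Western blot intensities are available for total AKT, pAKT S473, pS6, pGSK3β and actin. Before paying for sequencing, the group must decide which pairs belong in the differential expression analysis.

A band's intensity is proportional to the lysate loaded, L, times the protein's abundance, A. A phospho-band also scales with the phosphorylated fraction, f. Expressing each as a treated-to-vehicle ratio, actin reports L, total AKT reports L × A, and pAKT reports L × A × f.

Total AKT therefore measures loading only if A = 1. Yet sustained ATP-competitive inhibition, including a day of 25–50 µM capivasertib, can push A below 1. Selecting pairs with matching AKT bands might then favor weak treatment and understate the transcriptional response.

Dividing each band's ratio by actin's cancels L. For pAKT this leaves A × f, so protein loss can conceal increased phosphorylation. Although pAKT usually rises with capivasertib, it falls in some settings, and its expected direction must come from a pilot.

The decision thus belongs downstream. Sequence viable pairs with even actin and reduced pS6/actin, confirmed by pGSK3β, whether or not AKT declines. Fix cutoffs beforehand from about three independent pilots, ensuring that treated samples pass and comparisons between vehicles fail.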